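A brain imager might assume that resampling participants captures all the uncertainty in a comparison of scan-cleaning methods. However, one such method, ICA-AROMA, begins from a random guess, and restarting it can reverse the comparison. Error bars computed downstream of a single start leave out whatever that start contributed.

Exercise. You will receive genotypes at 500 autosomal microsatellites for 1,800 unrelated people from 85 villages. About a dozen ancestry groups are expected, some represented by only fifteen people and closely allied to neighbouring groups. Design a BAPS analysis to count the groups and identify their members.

Solution. This search also depends on where it begins, so repeats that begin alike can give false confidence. The counterpart of the imager's initial guess is the starting partition. The match is imperfect, because new seeds may not help: BAPS limits the fineness of every start through the maximum K. At a seemingly generous 30, all runs may swallow the small groups and report too few.

Vary the ceiling itself, and judge the outcome against a separate route. Cluster villages ten times at K = 30, saving the best log marginal likelihood. Next cluster people, with the same loci and model, stepping through maxima of 100, 300, 500 and 800 until the score settles at or above the village value. If your implementation permits, also launch an individual-level search from the best village partition. Compare memberships and retain the top scorer.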